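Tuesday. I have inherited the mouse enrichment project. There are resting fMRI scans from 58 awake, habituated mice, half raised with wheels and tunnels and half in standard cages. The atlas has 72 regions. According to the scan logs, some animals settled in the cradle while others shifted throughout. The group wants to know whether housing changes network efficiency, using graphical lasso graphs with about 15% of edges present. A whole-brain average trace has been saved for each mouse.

My first thought is to make that trace column 73 and let partial correlation condition it away. But under graphical lasso I should expect the extra column to do essentially nothing about motion. Perhaps the penalty shrinks its edges away, though the cause isn't settled. Nor can I rely on the estimator alone: it is sensitive to motion at around 5–25% density and only settles down beyond that. At 15%, I need to take the signal out before the fit.

I'll start with ordinary cleanup of drift, white matter, cerebrospinal fluid and 24 motion regressors, meaning the six realignment parameters, their one-frame lags, and both sets squared. Even with bad frames censored, that won't be enough.

Then comes the important part. For each region I fit x = a + b·g + e, with g the whole-brain trace, and send e to graphical lasso. I'll carry along an unregressed copy, since removing g could distort the housing contrast, and it can move hubs in full-correlation graphs.

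Each mouse gets its own penalties, chosen to hit common densities across about 2–50%. That equalizes edge counts without curing motion dependence.

Next I'll correlate every metric with mean framewise displacement, density by density, in both copies. Resampling mice with their two results kept together gives me a bootstrap interval for the difference. If anyone wants column 73 tried, I'll look at whether it connects to anything and whether regional edges change.

Last, I'll model efficiency ~ housing + mean displacement + mean connectivity, using each animal's average pairwise correlation for connectivity. Adjusting here helps more than adjusting edges, and I see no reason to do both. If enriched mice struggle less, I could lose real signal, and leftover motion associations may partly reflect brain activity.

The basis for this is narrow and comes from young adult humans, so my bootstrap check will have to show whether it carries over.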